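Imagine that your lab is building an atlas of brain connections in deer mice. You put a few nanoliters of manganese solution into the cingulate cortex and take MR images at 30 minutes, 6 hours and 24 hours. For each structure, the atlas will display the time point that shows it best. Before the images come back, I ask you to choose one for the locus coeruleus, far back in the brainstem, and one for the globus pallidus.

Choose six hours for the brainstem and twenty-four for the pallidus. Distance suggests the opposite, but divide eight millimeters by five millimeters per hour: the journey takes under two hours. After that, supply decides. Direct targets tend to fade as the injection site drains, whereas the pallidus can keep gaining, perhaps fed by the loaded striatum. I am extrapolating from limited work in laboratory mice, so check in your first animals. Divide each region's normalized intensity by its 30-minute value, compare the two later scans, and confirm that the source dimmed.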